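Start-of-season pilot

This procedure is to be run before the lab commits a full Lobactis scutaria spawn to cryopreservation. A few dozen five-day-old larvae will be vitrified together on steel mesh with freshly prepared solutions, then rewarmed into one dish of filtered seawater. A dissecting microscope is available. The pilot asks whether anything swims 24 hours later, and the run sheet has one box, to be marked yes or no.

1. Leave the dish under normal culture conditions for 24 hours after warming, because that is the time point the pilot asks about.

2. Search the whole dish under the microscope. Watch each moving body long enough to tell swimming from drifting, since a single true swimmer decides the result.

3. Accept a swimmer whatever its size. After mesh vitrification, this species gives normal-looking swimmers with roughly a third to a half of the usual volume, likely because larvae crack into pieces that stay motile. That is a problem when swimmers are divided by larvae loaded to give survival, as one larva may be counted repeatedly. This pilot calculates no such fraction, and any swimmer, whole or partial, shows that living tissue came through.

4. Skip volume measurements and separate recovery wells. They address how large the swimmers are and whether larvae split, and neither answer could change the entry in the box.

5. Mark yes if you see at least one swimmer and no if you see none, then sign off the pilot.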